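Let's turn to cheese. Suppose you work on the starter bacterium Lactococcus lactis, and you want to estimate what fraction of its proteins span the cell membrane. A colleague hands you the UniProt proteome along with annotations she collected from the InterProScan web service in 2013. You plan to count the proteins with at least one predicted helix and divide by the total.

Before you count, ask whether anything ever looked for those helices. In that era, the service could recognize a UniProt sequence and hand back its domains with the transmembrane predictions missing. Licensing was the reported reason. Change just one residue, and the helices appeared. Every one of your proteins is a UniProt entry, so your fraction could be far too low.

So run the whole proteome through TMHMM yourself, screen out signal peptides with SignalP, and count from that. We have only limited observations of this failure, but comparing a familiar transporter across both outputs gives you a quick check.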